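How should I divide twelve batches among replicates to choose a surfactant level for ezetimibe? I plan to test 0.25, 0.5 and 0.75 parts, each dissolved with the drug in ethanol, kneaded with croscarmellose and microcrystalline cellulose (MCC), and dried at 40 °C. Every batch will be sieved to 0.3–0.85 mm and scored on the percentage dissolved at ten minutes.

Granule size is the usual worry in such comparisons, but your common sieve cut largely controls it. What concerns me is that every batch has its filler in place while the solvent evaporates. That can alter the structure from which a drug must escape, and if the structure limits release, it can hide the effect of whatever you vary.

Ezetimibe dried with MCC can stay equally slow across a threefold surfactant range, despite high solubility and low crystallinity. More replicates would only make you surer that surfactant level is irrelevant. Laboratories disagree, though, and drying with MCC speeds some formulations, so settle the route first.

Spend nine batches on three preparations in triplicate. For the first, knead the solution, with 0.5 parts surfactant, into about 2.5 parts croscarmellose alone, dry for a day, sieve, and only then add about ten parts MCC. This can about double early release. For the second, make that composition by your present route, and for the third, use a dry blend. Use the remaining three batches to pilot your surfactant levels by the fastest route, and replicate those before choosing.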